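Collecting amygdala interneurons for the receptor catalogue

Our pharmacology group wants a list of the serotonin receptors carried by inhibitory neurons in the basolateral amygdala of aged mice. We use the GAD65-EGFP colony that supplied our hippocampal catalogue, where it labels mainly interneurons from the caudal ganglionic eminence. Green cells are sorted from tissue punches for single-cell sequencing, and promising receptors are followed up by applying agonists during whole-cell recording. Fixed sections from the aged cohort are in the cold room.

In this nucleus, about a third of the line's green cells appear to be principal neurons. Pooling them would put excitatory cells' receptors in the interneuron catalogue, so identify each cell by something other than EGFP.

1. Stain sections from several mice for CaMKII alongside interneuron markers. The excitatory marker is essential, because without it principal neurons look like interneurons of unknown subtype. If possible, confirm with Slc17a7 and Gad1 in situ hybridization.

2. Calculate p as green cells positive for the excitatory marker divided by green cells examined. You need your own value because the one-third figure rests on few animals and one antibody, and its cause is unknown. It does not transfer to other lines or regions.

3. Collect at least N/(1 − p) green cells to end up with N interneurons. Until p is known, allow 1.5N, or 900 cells for a target of 600.

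4. Classify sequenced cells by Slc17a7 versus Gad1, Gad2 and Slc32a1 before tabulating receptors. Expect a large glutamatergic group, whose share will vary with dissociation and gating. A cleaner sort will not remove it, because these cells really are fluorescent.

5. Fill every patched cell. Sparsely spiny dendrites and VGAT-positive boutons mark an interneuron, whereas densely spiny, pyramidal-like dendrites and CaMKII mark a principal neuron. A large soma is only a warning, since CCK basket cells are also large and fire fairly broad spikes.

6. List interneurons, principal neurons and unresolved cells separately. A cell without markers may simply have stained badly, so it cannot be assigned by default.

7. Compare the excitatory share of your dataset with p. A share near zero suggests misclassification or selective sampling. Finally, rebuild the catalogue with unresolved cells included to see whether any conclusion depends on them.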